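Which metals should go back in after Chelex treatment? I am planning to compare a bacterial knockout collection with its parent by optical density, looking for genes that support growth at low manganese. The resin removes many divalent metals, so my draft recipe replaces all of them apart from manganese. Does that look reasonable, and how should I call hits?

Leave iron and zinc out too. A mutant that handles manganese shortage badly can look healthy with only 1 µM iron present, possibly because some enzymes accept either metal. Your recipe fits only if you specifically want genes needed when iron is abundant.

Supplement Chelex-treated RPMI plus 1% casamino acids with just 1 mM MgCl₂ and 100 µM CaCl₂. Grow your overnights in it as well. Dilute them 1:100 into five versions: unsupplemented, manganese, iron, zinc, and all three, using 1 µM of each metal.

For each version, divide the mutant's blank-corrected OD by the parent's before growth levels off. A candidate falls below one without supplements and recovers toward one with manganese. Retain it if iron works too.

You then need separate evidence that manganese is responsible. For example, the metal-binding protein calprotectin should produce the defect, while a variant unable to bind manganese should not.

Masking has been shown only narrowly. Pilot a known sensitive mutant with and without iron if you can, since the parent alone cannot reveal it.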